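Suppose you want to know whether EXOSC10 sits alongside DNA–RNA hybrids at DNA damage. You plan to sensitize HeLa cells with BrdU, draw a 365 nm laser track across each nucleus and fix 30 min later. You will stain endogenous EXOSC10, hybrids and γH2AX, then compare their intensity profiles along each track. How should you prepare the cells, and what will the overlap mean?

**1. Why does simply sensitizing, irradiating and staining fall short?**

HeLa cells concentrate EXOSC10 so heavily in nucleoli that its stripes are hard to image, leaving little to compare with the hybrids. Give 40 nM actinomycin D for 1 h before irradiation. EXOSC10 moves into the nucleoplasm, and its stripes become more prominent.

**2. Would a much larger dose work better?**

No. At 40 nM, the drug preferentially inhibits RNA polymerase I. At 8 µM, it also blocks polymerase II, which impairs EXOSC10 recruitment.

**3. What can the overlap tell you, and which control do you need?**

It shows where the signals coincide in pretreated cells, without measuring recruitment in untreated ones. A transcription inhibitor could also change the hybrids, so image a vehicle dish with identical settings. If that dish already has clear EXOSC10 stripes, work without the drug. Otherwise, once you see better stripes with no rise in γH2AX, pretreat every dish in the colocalization series.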